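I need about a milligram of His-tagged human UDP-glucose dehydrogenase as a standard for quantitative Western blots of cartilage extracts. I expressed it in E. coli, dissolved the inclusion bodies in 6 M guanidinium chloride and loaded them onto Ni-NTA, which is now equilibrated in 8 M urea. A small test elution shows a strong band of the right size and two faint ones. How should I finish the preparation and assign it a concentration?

Your protein was unfolded in guanidinium chloride before it reached the resin, so it has no intact nucleotide pocket. When this enzyme is purified from E. coli in its folded state, it carries the inhibitor UDP-4-keto-xylose, which distorts kinetics and calls for an alkaline borate wash. Unfolding releases that noncovalent ligand, so a standard denaturing purification is all you need.

1. Wash with fresh 8 M urea in phosphate buffer at pH 8, containing 300 mM NaCl and 20 mM imidazole, until A280 reaches baseline. This should reduce the faint bands.
2. Elute with 300 mM imidazole in the same buffer, and pool the cleanest fractions.
3. Dialyze away the imidazole, keeping the urea to maintain solubility.
4. Measure A280 against the dialysis buffer. Divide by the path length and the extinction coefficient calculated for your construct, then correct for purity on a stained gel.
5. Freeze single-use aliquots. Avoid heating them in urea, which carbamylates proteins.

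Run a dilution series on every blot, and quantify only samples within its linear range.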